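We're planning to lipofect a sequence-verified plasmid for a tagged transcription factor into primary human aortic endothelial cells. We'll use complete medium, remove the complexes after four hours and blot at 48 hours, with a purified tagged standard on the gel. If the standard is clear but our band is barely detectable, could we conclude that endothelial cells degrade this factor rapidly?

A failed antibody would be most people's first thought, but a clear standard excludes that.

Look instead at what the cells undergo before you measure them. Whenever preparation disturbs living cells, their reduced performance can be misread as an inherent trait. Some yeast mutants die in the saline used to dilute them for counting, probably from osmotic shock, and so appear less viable than they were.

Your disturbance is the plasmid itself. Cytosolic DNA probably sets off cGAS–STING and the kinases TBK1 and IKKε, suppressing the transgene. You might therefore report rapid destruction of a protein that was scarcely made.

Expression in these cells seems limited by that sensing as well as by delivery, and inhibiting the kinases improves it four- to fivefold, even in complete medium. Transfect with 2.5 µg DNA per million cells and 5 µM MRT67307. Include the inhibitor again in your four-hour medium change, and remove it at about 24 hours. At 48 hours, compare against an untreated transfection, and once you have a usable band, measure turnover directly.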